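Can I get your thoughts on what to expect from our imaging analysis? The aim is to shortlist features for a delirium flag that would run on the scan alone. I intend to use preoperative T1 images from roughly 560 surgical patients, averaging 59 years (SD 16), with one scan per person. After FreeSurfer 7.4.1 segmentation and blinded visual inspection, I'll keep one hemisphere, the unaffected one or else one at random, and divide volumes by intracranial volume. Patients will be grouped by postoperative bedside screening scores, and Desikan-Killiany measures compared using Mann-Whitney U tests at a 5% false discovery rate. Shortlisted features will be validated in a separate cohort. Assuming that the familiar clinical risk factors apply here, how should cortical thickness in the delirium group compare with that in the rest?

You should expect thinner cortex in the delirium group. Older age and cognitive impairment are among the strongest risk factors for delirium, and both go with cortical thinning. The difference will probably be modest and widespread, including temporal and frontal regions, with considerable overlap between patients. How many regions survive correction will depend on the number of cases.

With an age SD of 16 years and no matching, the delirium group will probably be older, and age could account for much of the difference. That would matter if you were claiming that thinning causes delirium, or that it adds information beyond age. Your flag, however, will see only the scan. Thickness that predicts delirium partly by recording ageing is still a useful predictor, and adjusting age away would discard some of the signal you want. Your separate cohort will test whether that prediction carries over.

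The expectation of thinner cortex therefore holds, and the unadjusted comparison suits your purpose. Take the regions with the clearest differences forward to validation.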